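A wet drop of virus left for a day on bare stainless steel can lose most of its recoverable infectivity. An antiviral coating judged only against that steel may therefore seem worthless, until inert plastic reveals how active both surfaces are.

In fly neurons, an inactivated blocker of synaptic release can slightly alter branching, possibly through residual activity. If it pushes the same way as the active blocker, a subtle change disappears. Each reference uses up some of the contrast that it was meant to reveal.

Exercise.

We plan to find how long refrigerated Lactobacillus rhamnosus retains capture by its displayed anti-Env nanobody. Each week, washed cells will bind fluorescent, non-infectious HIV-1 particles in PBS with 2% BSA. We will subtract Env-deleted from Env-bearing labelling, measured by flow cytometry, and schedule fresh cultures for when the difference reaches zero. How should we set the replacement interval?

Solution. The schedule rests on a reference whose inactivity is assumed. Env-deleted particles stand where the steel and the disabled blocker stood, and their own adhesion could bring the difference to zero while the nanobody still works. We would discard cultures too early.

Env-deleted particles can indeed adhere more than Env-bearing ones, probably because producer-cell glycoproteins bind bacterial lectins. Beyond adding a better reference, as in the other two fields, we can suppress this activity. Bind all samples in 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL), which lowers that background four- to sixfold and leaves capture intact. Verify this on stored cells by testing with and without sugar. Store empty-vector cells alongside, follow display minus empty-vector labelling with Env-bearing particles, and replace cultures before that difference falls below the level the work requires.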